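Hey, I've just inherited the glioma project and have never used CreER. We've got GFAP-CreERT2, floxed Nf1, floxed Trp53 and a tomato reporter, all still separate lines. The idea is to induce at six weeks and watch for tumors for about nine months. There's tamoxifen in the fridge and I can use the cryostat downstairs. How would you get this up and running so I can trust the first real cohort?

Run a reporter pilot while you breed, since assembling everything takes at least three generations.

- Cross GFAP-CreERT2 to tomato. At six weeks, give tamoxifen at 75 mg/kg intraperitoneally daily for five days, under your approved protocol. Make it fresh at 20 mg/mL in corn oil, protected from light.
- Two weeks later, perfuse and cryosection. Look for labeled astrocytes and subventricular zone cells, with few in oil-only controls, housed separately because tamoxifen transfers.
- Plan around Nf1 and Trp53 being linked on chromosome 11. Making both homozygous requires an uncommon recombinant, so ask whether someone already has one.
- Confirm both deletions by PCR on induced brain, because tomato recombines more easily.

For the real cohort, include tamoxifen-treated Cre-negative littermates and oil-treated Cre-positive mice, weigh weekly and set neurological endpoints beforehand.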